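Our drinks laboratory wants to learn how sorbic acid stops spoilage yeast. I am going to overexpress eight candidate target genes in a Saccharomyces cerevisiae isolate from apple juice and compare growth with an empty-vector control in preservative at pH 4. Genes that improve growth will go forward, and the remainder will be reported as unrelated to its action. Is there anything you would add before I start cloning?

Add a second strain, and test weakened alleles before reporting any gene as unrelated. A failure to rescue can depend on the host. Under copper stress, more ferredoxin helps BY4741, which carries a Hap1 mutation, but the benefit is suppressed by working HAP1 and undetectable in W303. Ferredoxin still matters to W303, which becomes copper-sensitive when the protein is partly disabled.

Transform your isolate and BY4741 with the eight plasmids and the vector. Hap1 might prove irrelevant to sorbic acid, so give the two hosts equal weight. Avoid antioxidant knockouts, which can wipe out or invert ferredoxin's copper rescue. Buffer at pH 4, find a moderately inhibitory dose for each strain, and compare constructs with vector within that strain, including preservative-free cultures.

For the negatives, make partial loss-of-function derivatives of your isolate and challenge them with a dose that only just affects the parent. Advance every gene that protects either host or sensitizes when weakened, and test those proteins directly for damage by sorbic acid.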